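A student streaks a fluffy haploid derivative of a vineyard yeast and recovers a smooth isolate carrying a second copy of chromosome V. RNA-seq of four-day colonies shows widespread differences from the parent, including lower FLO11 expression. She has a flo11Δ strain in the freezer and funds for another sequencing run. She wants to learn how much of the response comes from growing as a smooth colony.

**1. Which strains should she sequence, and why is the freezer strain insufficient?**

She needs the parent, the disome, and two independent isolates each of cis3Δ and flo11Δ made in the euploid parent. Deleting FLO11 alters many genes, even repressing its upstream regulators TEC1 and MGA1. A disome that represses FLO11 can share this response for reasons unrelated to shape. Deleting the cell wall gene CIS3 can remove colony structure while largely preserving FLO11 expression and changing little else. If her cis3Δ colonies stay fluffy, she should try other structural genes.

**2. How should she estimate the effect of smoothness?**

She grows the strains together, excludes chromosome V from normalization, and calculates log2 fold changes against the parent. For chromosome V genes in the disome, she subtracts one to account for doubled dosage. She then checks that cis3Δ retains most of its FLO11 expression.

Among equally smooth mutants, the one with the smallest response is her best estimate, since a consequence of smoothness should occur in all of them. She plots each deletion's fold changes against the disome's and compares magnitudes among the strongest responders. Genome-wide correlations can look alike even when only one deletion reproduces the large changes.

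**3. What may she conclude?**

Changes of similar size in all smooth strains are candidate morphology effects, and there may be very few. Changes shared with flo11Δ but missing from the quiet control are consistent with reduced Flo11, and may include regulators that help cause smoothness. Changes unique to the disome point to other effects of its genotype.

The approach rests on one background on rich medium, so her checks of cis3Δ matter. Even a quiet mutant may have side effects or different colony edges, and bulk RNA can hide local responses. Flo11 signaling remains an inference. Restoring FLO11 expression in the disome would help test whether its repression drives the overlap.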